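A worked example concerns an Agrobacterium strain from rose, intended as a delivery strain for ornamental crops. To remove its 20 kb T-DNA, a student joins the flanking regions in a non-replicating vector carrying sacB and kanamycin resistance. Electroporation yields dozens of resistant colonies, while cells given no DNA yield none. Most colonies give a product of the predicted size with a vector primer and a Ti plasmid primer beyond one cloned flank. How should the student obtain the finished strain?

The natural first move is to grow these colonies without selection and plate them on sucrose, and here that is correct. This route fails in strains where the donor is lost without ever recombining, sometimes with native resistance disguising the failure. Such strains call for a replicating donor with separately marked cassette and backbone. In this example, however, the PCR product links the vector to DNA beyond the cloned flank, so the first crossover has already occurred. The empty control plate also supports the selection.

The student should purify two or three integrants, culture each overnight in antibiotic-free medium, and spread dilutions on sucrose. Survivors are patched onto kanamycin, and resistant ones are discarded because they retain the vector. Sensitive colonies may carry either the restored locus or the deletion, so they are tested with primers outside both flanks.

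Genome sequencing then confirms the deletion and an otherwise intact Ti plasmid. A gall assay alongside the parent and a separate reporter delivery test complete the work. The resulting deletion is scarless and requires no new construct.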